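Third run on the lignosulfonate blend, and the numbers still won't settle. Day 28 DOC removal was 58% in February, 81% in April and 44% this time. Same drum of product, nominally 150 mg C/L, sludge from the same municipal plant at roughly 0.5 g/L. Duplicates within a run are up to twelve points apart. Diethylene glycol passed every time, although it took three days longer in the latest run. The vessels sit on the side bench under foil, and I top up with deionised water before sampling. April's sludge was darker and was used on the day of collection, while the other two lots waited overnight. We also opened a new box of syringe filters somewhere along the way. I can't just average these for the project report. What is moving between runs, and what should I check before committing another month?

The sludge is the likeliest cause. Your best run used fresh sludge and your worst had the slowest reference. Diethylene glycol is easy enough to pass with sludge that struggles on lignosulfonate. April's darker lot may also have adsorbed more, so 81% needn't mean more degradation.

Start with your existing data. Compare starting and three-hour DOC in each run, since a large early drop indicates adsorption. Later divergence could be biological activity or slower sorption of the polymer or its fragments, and DOC can't separate them. Compare blanks and measured solids too, and ask the plant what changed in April.

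Next, spend an afternoon on the filters. Measure DOC in water and product solution, each unfiltered and filtered, using both boxes if possible. Leached carbon matters if blanks and tests were filtered differently, while retention inflates removal. Pre-rinse and discard the first few millilitres.

Finally, check the drum. If measured starting DOC varied, it may have stratified, so mix it before subsampling. For the duplicate scatter, top up by weight, scrape down wall deposits and equalise aeration.

Then rerun in triplicate with washed, same-day sludge at measured solids, alongside the same lot held overnight, each with blanks. If you need to claim biodegradation, use sealed respirometer bottles at your present loading, with enough headspace oxygen for product and sludge, and measure oxygen uptake and DOC in each. Uptake below 60% of the dosed COD and far behind DOC removal suggests sorption. That setup isn't standardised, so OECD 301F is the formal, stricter fallback.

For now, report all three results with their conditions, as 44 to 81% DOC removal, with 70% not reproducibly reached. Add that biodegradation was not distinguished from sorption and may be substantially lower.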